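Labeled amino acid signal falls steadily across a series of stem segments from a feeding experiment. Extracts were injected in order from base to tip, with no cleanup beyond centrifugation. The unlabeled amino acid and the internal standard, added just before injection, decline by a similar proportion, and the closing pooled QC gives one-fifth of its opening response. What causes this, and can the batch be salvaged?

This is almost certainly instrument drift, most likely from crude extracts fouling the ion source. The internal standard went in after extraction and the QC is the same material throughout, so neither decline can come from the plant. Less likely causes are retained matrix bleeding off the column and suppressing ionization, or a partly blocked injector.

Inject a neat standard, then infuse it or the tuning mix directly and compare with earlier performance. If both are weak, clean the spray needle and inlet. If only the injection is weak, flush the column, replace the guard and check injection volume.

The batch may be salvageable. Labeled and unlabeled forms normally lose response together, so enrichment should survive, provided the late peaks remain quantifiable. Concentrations can also stand if analyte to internal standard ratios in the opening and closing QCs agree within about 15%. Those ratios appear roughly flat along your stem, so you have no evidence of a gradient yet. Two QCs alone cannot support a reliable drift correction.

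Ideally, reinject the remaining extracts after cleaning, diluted five to tenfold if signal allows, or purified by cation exchange. Randomize the order, divert the salt front to waste, and run a pooled QC every six to eight injections. You shouldn't need to repeat the feeding.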